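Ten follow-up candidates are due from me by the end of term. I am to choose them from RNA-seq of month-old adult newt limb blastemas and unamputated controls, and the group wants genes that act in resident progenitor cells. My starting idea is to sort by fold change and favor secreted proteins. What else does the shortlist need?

A quick ranking could pass off blood genes as progenitor genes. Nucleated red cells congregate in adult newt blastema vessels, and blastema-enriched Newtic1 marks them. Experience differs across labs, so I'll test each of my hits. I can screen whole blood and follow positives into purified erythrocytes. Regardless of that screen, I need to see each target in month-old blastema sections, with erythrocytes and vessel boundaries picked out. I'll head the shortlist “whole-blastema enrichment, red-cell origin possible” and advance genes to progenitor experiments as I locate them in resident cells.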